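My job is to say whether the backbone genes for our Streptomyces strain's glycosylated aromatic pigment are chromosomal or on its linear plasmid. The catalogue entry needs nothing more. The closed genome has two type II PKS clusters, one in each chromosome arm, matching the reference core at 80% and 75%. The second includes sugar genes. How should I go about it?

Picking a source by similarity among conserved genes gives me pause, because those scores probably follow ancestry more than product. A weaker match carrying the decoration genes can make the whole molecule. Labs differ in finding this, so anyone naming the producer should check it by knockout and complementation.

The ranking might well be backwards here. But to spoil my answer, it would have to send me to the wrong DNA molecule, which requires a candidate on the plasmid. Both candidates are on the chromosome, and a closed genome leaves no unplaced contig to hide another. Either winner gives the same entry.

I'll do the ordinary core-gene search, read off the coordinates, and enter "chromosomal". This question needs no mutants and no choice between the clusters.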